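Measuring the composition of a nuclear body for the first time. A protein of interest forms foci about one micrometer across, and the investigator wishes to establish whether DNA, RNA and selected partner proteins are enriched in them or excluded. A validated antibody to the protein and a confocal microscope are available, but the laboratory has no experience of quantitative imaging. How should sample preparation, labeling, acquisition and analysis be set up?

I would use immunofluorescence to outline the bodies, then measure each candidate's intensity inside them relative to the surrounding nucleoplasm. At one micrometer, they are large enough for ordinary confocal imaging.

Grow cells on #1.5 coverslips, fix in 4% formaldehyde for 10 minutes, permeabilize in 0.5% Triton X-100 for 10 minutes and block in 3% BSA. Stain your protein and one partner at a time, using primaries from different species and cross-adsorbed Alexa Fluor 488 and 647 secondaries. Add 1 µg/mL DAPI, wash and mount in nonhardening antifade.

If the bodies are DAPI-dim, confirm depletion with an antibody to double-stranded DNA, checking that DNase abolishes its signal. Many dim compartments really are DNA-poor, but Tetrahymena heterochromatin bodies are dim with DAPI and bright with anti-DNA antibody, probably because their DNA binds the dye poorly. The cause is unknown and need not be DAPI's preference for AT-rich DNA, so another dye such as propidium iodide may share the bias.

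For RNA, a one hour pulse of 1 mM ethynyl uridine with click detection shows new transcripts, while oligo(dT) FISH is better for the polyadenylated pool. Include no-pulse or RNase controls, respectively, plus single-label and secondary-only samples.

Use a 60x or 63x oil objective, a pinhole of one Airy unit, roughly 80 nm pixels and 0.3 µm z-steps. Scan channels sequentially, avoid saturation and keep settings constant. Check channel alignment with multicolor beads.

In Fiji or CellProfiler, segment bodies using only your protein's channel, and fill holes in any DAPI nuclear mask so that dim bodies aren't discarded. In each body's central plane, measure the mean intensity in its core and in a nearby ring, leaving a gap and excluding nucleoli. Subtract background and divide core by ring. Ratios above one indicate enrichment of the label and those below one indicate depletion, judged against randomly placed nucleoplasmic spots. Measure 20 to 30 cells in each of three independent experiments, average per cell, and run statistics on the experiment means.

Blur pulls ratios toward one, so even complete exclusion will not read as zero. Antibodies can also penetrate dense bodies poorly, so check a hollow or excluded pattern with a fluorescently tagged protein. A good first exercise is staining nuclear speckles, which should come out rich in poly(A) RNA and poor in DNA.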